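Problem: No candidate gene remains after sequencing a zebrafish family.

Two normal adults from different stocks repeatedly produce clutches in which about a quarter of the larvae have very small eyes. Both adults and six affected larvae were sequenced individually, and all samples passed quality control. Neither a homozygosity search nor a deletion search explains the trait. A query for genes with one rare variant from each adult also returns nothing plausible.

Most people first relax the allele frequency cutoff or rescue missing genotypes. Neither helps if a carrier adult was wrongly called homozygous reference, which can happen where slippage and ambiguous alignment disturb calling near repeats. The query still sees no parental source and drops the gene.

Remedy: Rerun it with every condition on the adults removed. Ask for any gene in the genome with at least two rare heterozygous coding or splice-region variants common to the affected larvae. Add parental calls afterward, for phasing and ranking. Expect extra entries from artifacts and from variants lying on the same chromosome copy.

Wherever the larvae share an allele that neither adult is reported to have, inspect the family's alignments regardless of quality scores. Compare alternate read counts, coverage, strand balance and neighboring indels.

- If one adult's reads resemble the larvae's, treat the allele as probably inherited.
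- If an adult is poorly covered, keep the pair as unresolved.
- If unrelated fish show the same signal, suspect an artifact.

Verify remaining pairs by Sanger sequencing adults and larvae. This fix cannot recover alleles missed in the larvae themselves.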